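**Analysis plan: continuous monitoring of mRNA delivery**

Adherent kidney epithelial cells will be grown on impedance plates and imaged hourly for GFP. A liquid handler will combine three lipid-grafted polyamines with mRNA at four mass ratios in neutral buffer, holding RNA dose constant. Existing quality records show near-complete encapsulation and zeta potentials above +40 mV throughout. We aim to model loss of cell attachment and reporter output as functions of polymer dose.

We will not force toxicity to increase with polymer dose. Low ratios can aggregate despite these quality records, producing greater injury and expression, probably through settling. Diameter will therefore be measured at the time of dosing and included as a predictor.

Each micron-sized formulation will be remade at pH 5.4 with unchanged composition and compared with its neutral counterpart, alongside buffer-only and polymer-only controls. A viability stain will verify the impedance readings. Reduced diameter together with improved survival will count as support for aggregation's role, but not proof, because pH may alter other properties.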